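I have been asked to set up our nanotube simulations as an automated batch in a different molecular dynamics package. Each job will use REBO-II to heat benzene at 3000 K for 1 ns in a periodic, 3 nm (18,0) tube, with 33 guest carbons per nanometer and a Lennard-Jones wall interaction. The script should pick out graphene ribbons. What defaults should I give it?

The package changes, but the potential behaves the same. Stock parameters leave hydrogen blocking fusion, while generous C–H weakening can yield clumps or cages. Ribbons occupy a narrow range between them.

My only edit will be the attractive C–H exponent, from 1.4344 to 1.54 Å⁻¹, giving an isolated bond of about 3.8 eV. Since cages have hexagons too, the script must score both hexagon count and mean distance from the guests' best-fit plane. I will have it subtract 0.01 after clumping or curling, and add 0.01 when hydrogen-rich fragments remain.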